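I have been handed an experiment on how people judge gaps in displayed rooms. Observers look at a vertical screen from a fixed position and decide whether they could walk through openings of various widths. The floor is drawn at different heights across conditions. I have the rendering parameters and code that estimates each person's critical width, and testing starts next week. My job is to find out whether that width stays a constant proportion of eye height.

What will I divide by? The rendering parameters only tell me how far the camera is above the floor. An observer's felt eye level might be considerably higher or lower than the vanishing point, which rules out a standard correction. It might also drift up with the floor, making my manipulation weaker than it looks.

So I need a closing block with posture and viewing geometry preserved and the opening held at one width. Everyone will put a thin line at their apparent eye level ten times per room, five from above and five from below. I'll shuffle the rooms and add a blank display to catch general bias.

For each person and room, I'll take the screen distance from that room's doorway base to the average line, multiply by simulated doorway distance, and divide by viewing distance. That is my subjective denominator. I'll log the offset from the vanishing point separately, since the line can rise while its height above the floor shrinks.

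Subjective scaling is still a hypothesis, so I'll present geometric and subjective ratios together and check each for constancy with within-person confidence intervals.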